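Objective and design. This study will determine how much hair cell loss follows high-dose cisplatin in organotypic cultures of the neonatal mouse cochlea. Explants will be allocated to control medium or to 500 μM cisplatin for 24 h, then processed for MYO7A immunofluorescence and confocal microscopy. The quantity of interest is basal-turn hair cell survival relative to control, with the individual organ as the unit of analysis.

Primary outcome. A hair cell will be scored as present when phalloidin identifies it and its nucleus is intact. MYO7A positivity will not be required. In this preparation, the planned exposure makes MYO7A barely detectable while leaving nearly all hair cells in place, so an antibody-based outcome would greatly overstate death. Failure to replace the protein while synthesis is suppressed is the likely reason, and the outcome does not depend on that explanation.

Specimen preparation. Explants will be fixed in 3% formaldehyde for 25 min and blocked for 1 h in PBS containing 1% BSA, 3% donkey serum and 0.2% saponin. Overnight incubation with anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200) will be followed by 1–3 h in secondary antibodies (1:100) with 0.25 μM phalloidin, and then by Hoechst.

Acquisition and sampling. Confocal stacks will include a high-gain MYO7A acquisition. Cells will be counted along 100 μm of basal turn in at least four organs per condition, including untreated controls.

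Apoptosis. Cleaved caspase-3 will be assigned to a cell layer using side views. Supporting cells are strongly positive at this concentration, and a flat projection would risk attributing their signal to the hair cells above them. Hair cells are expected to be negative.

Recovery. Parallel treated explants will spend a further 24 h in drug-free medium before identical processing. The expected result is persistence of the cells with almost complete return of MYO7A. Conclusions will concern cell presence through that day, since these counts do not measure function or later survival.

Reporting. MYO7A-positive counts will be tabulated separately as a description of staining. Survival will be reported as 100 times the mean structural count in treated organs divided by the mean structural count in controls, with individual organ values shown.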